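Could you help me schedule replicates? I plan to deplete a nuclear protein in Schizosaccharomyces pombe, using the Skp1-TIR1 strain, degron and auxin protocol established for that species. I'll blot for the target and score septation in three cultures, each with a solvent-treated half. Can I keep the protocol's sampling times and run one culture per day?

Day-to-day variation is the usual worry, but each culture has its own same-day control.

Your schedule does rely on an engineered receptor living up to its reputation, and that can fail when a design moves between organisms. In S. cerevisiae, despite the argument that tethered Skp1 assists ligase assembly, the fusion takes about two hours to clear a nuclear reporter that plain TIR1 clears in about 20 minutes. It does spare the roughly 30% basal loss. The reason is unknown.

That surprise, though, requires a change of host. You are working in fission yeast, where the fusion improves depletion and where your protocol was developed. Keep the receptor and the established sampling times. Start an independent culture on each of three days, split it just before treatment, and collect blot and septation samples together. Analyse the results as three paired comparisons.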